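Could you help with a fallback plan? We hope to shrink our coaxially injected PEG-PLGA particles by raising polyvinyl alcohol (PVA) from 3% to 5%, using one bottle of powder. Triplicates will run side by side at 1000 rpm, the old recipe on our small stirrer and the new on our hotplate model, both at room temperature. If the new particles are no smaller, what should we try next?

Most people would suspect a different PVA grade, but your single bottle rules that out.

I would look instead at how each recipe gets tested through just one piece of equipment. A result can be perfectly repeatable and still owe much to the tool chosen to obtain it. When biologists reconstruct transcripts from RNA fragments, two standard quality scores rank the reconstructions almost oppositely, because they reward different things. Recalculating either score would never disclose that.

Your unexamined choice is the stirrer. Should the hotplate model make larger droplets, it could cancel any modest benefit of extra PVA, and you might abandon the change without a fair test. I can't assume that direction, since there is too little evidence to rank stirrer types.

What is known is that two models at the same setting can give mean diameters about a third apart, probably because the agitation differs. As diameter goes roughly with 1/rpm, you might object that one would have to be turning at only 750 rpm. That calculation doesn't clear the hardware, and neither would close triplicates.

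Before altering the chemistry again, swap the recipes between stirrers and make three more batches of each, keeping vessel, bar and needle unchanged. Judge PVA within each stirrer. If you still need smaller particles, stay on one machine and raise the speed or lower the polymer concentration.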